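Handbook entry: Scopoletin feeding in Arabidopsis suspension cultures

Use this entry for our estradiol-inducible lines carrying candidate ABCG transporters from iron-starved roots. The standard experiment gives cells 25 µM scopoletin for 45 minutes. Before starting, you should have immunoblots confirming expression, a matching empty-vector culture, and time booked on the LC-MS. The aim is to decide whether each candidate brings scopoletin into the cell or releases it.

Base the decision on all forms of scopoletin, inside and outside the cells. Glycosides can quickly become the main cellular pool, and an exporter can deplete them while free scopoletin rises. The scopoletin peak alone can therefore point the wrong way, even in several independent lines.

1. Profile fed and unfed control cells by LC-MS to separate products from endogenous background. Look for gains of 162.053 Da per hexose, allowing for isomers. If metabolism is negligible, the parent in cells and medium is enough.
2. Match cell densities and give every culture the same estradiol treatment, so that neither biomass nor inducer explains a difference.
3. After feeding, filter and immediately freeze both cells and medium. Freezing halts metabolism, and the medium holds whatever was exported.
4. Extract cells in acidified methanol. Quantify parent and conjugates in both fractions, using scopolin to calibrate glycosides because their response differs from the parent's.
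5. Convert to moles per incubation and sum all forms in cells (C) and medium (M). Calculate retention as C/(C + M). This step matters most, because conversion between forms leaves these sums unchanged.
6. Calculate recovery as (C + M)/amount added, since unequal losses can imitate transport.
7. Compare with the empty vector. Reduced retention with more in the medium supports net export, and the reverse supports import. A shifted free-to-conjugate ratio at unchanged retention suggests altered metabolism or compartmentation.
8. Compare the protein's enrichment in plasma membranes over microsomes with that of H⁺-ATPase. Weaker enrichment suggests an internal pool. Where silenced plants exist, check for the reduced secretion and increased root conjugates expected on losing an exporter.

Identifying the transported form requires a cell-free system such as liposomes. Why the free pool can rise is unproven, and how often is unknown, so compare both readings for each candidate.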